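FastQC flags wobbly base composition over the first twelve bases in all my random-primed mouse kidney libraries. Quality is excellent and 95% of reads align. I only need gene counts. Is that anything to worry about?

No, that's normal for random-primed RNA-seq. Random hexamers don't prime perfectly randomly, so reads start preferentially at certain sequences, which skews the composition of the first twelve or so bases. FastQC flags it because it expects even composition at every position.

Those bases are real transcript sequence, so leave them on. Trimming would tidy the plot without changing which fragments were captured, and a bias shared by all your libraries largely cancels when you compare the same gene between samples.

With excellent quality and 95% alignment, go ahead and count. Just match the strandedness setting to your library kit, since the wrong one can lose most of your counts.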